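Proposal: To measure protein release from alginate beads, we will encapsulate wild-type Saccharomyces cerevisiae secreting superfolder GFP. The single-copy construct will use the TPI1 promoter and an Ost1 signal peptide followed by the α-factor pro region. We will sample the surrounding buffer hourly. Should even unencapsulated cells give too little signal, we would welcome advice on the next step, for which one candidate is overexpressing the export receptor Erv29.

Review: The fallback accelerates a step that has not been shown to limit output. If material is being discarded farther along a pathway, delivering it there sooner recovers nothing.

Erv29 carries pro-region fusions out of the endoplasmic reticulum (ER), but bulk flow probably suffices for this GFP. Losses come later, when Vps10 routes it from the Golgi to the vacuole. The proposed hybrid leader can suffer more of this loss than Ost1 alone, although nobody knows why. Extra Erv29 could thus leave the bead assay just as insensitive.

I recommend removing the pro region first. Its chief service to this GFP is rescuing posttranslational ER entry, and Ost1 works cotranslationally. Delete the Kex2 site and spacer with it, preserving signal peptidase cleavage. Findings elsewhere are mixed and depend on host and protein, so verify the gain by blotting cells and medium beside the hybrid and the complete α-factor leader, noting band size too. If GFP still collects in vacuoles, remove domain 1 of Vps10 and confirm that carboxypeptidase Y stays inside the cells.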